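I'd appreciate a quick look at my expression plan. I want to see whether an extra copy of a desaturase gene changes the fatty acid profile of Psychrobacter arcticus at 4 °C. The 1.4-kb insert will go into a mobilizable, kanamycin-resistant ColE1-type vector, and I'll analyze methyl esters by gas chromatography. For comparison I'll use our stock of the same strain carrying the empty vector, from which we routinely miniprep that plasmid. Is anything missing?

Your backbone is fine. The time to question it is when moving into an untested Psychrobacter, because labs have had mixed outcomes with ColE1-type plasmids, including loosely documented failures of pABW1. You routinely recover this exact vector from this exact strain, which is the check that matters. Adding a native replicon would be unnecessary work.

Clone the gene with its promoter, sequence it, and transfer it by the procedure you used for the empty vector, including the normal no-donor and no-recipient plates. Purify several colonies, confirm that they are your P. arcticus, and digest the recovered plasmid to see that the insert is intact.

Grow at least three independent cultures each of the expression strain and the control at 4 °C, with the same kanamycin concentration in all of them. Harvest at matching growth phase, since that affects membrane composition, and prepare the methyl esters together. Compare each fatty acid as a fraction of the total. Go ahead with the vector you have.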